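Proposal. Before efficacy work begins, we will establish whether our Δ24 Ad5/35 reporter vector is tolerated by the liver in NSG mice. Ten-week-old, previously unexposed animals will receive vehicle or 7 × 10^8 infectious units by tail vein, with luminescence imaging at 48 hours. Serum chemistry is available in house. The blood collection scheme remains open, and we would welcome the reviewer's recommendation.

Review. This agent can do harm both as a physical particle and through what it later makes inside cells. Effects with such different lead times need not overlap, so the absence of one says little about the other.

The particles are the likely cause of an enzyme rise near 12 hours, which accompanies Kupffer cell loss with harsher capsids, although Ad5/35 tends to spare those cells and may give only a moderate ALT rise. Viral gene expression is associated with another at 48–72 hours. Blood taken only at imaging could miss the first, and blood taken only early would miss the second, understating toxicity either way. Some Δ24 vectors show only the early rise in BALB/c mice, yet a different Δ24 backbone can injure NSG mice badly enough by 48 hours to require euthanasia. Reports conflict, and whether strain or backbone is responsible is untested.

I recommend measuring ALT, AST and LDH in both groups at about 12 hours and again at 48 hours, with monitoring through 72 hours and humane endpoints written in advance. Do not treat luminescence as a measure of injury. Verify the schedule for this vector and strain with a vehicle-controlled pilot covering 6, 12, 24, 48 and 72 hours, and claim tolerability only if early and late chemistry, weight and clinical signs all support it.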